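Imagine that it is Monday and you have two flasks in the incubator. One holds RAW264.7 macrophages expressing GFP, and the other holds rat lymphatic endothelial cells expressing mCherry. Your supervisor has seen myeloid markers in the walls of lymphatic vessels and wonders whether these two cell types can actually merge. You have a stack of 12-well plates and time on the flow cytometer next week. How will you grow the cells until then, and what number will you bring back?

Most of you would feed them generously, and you would come back believing that they barely fuse. In 10% serum, expect no more than about one double-positive cell in fifty. Take the serum away and you can approach one in three. Withdrawal may imitate stressed tissue, although that explanation is unproven.

So give them serum just long enough to stick. Put 20,000 macrophages and 50,000 endothelial cells in each well, in 1 mL of DMEM with 5% FBS. On Tuesday, wash three times with calcium- and magnesium-free DPBS. Now comes the step that matters most. Add low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA, and keep serum and endothelial growth factors out for five days. Maintain a negative control in 10% FBS.

At harvest, gate live singlets and ask what percentage of all mCherry cells also carry GFP. Remember that starvation kills some endothelial cells and macrophages eat them. Follow survival in starved monocultures, and look for both colors throughout a cell with several intact nuclei. Your number describes capacity under stress, so do not present it as the fusion rate in a vessel.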